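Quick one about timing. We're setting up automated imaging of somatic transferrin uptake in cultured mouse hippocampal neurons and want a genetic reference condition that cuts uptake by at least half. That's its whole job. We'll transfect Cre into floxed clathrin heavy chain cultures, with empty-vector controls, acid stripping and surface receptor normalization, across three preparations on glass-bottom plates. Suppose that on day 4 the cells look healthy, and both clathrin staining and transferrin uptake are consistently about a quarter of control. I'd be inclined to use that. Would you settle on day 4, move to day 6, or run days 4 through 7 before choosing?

Uptake at a quarter of control is a reduction of about 75%, against a requirement of 50%. The residual signal would have to double before the reference stopped doing its job, and the supposed result holds across three preparations.

What could leave all of that looking right and still make day 4 a poor choice? Clathrin heavy chain is long-lived, so depletion may be incomplete, and the remaining protein could support some endocytosis. That would matter if the aim were to define a clathrin-independent floor. Here uptake has been measured directly and is already low enough. Even if it is still falling, its consistency across preparations suggests that ordinary differences in timing will not erase the margin.

Could the decrease be something other than reduced internalization? Acid stripping removes transferrin left on the surface, and receptor normalization accounts for changes in the number of available binding sites. Surface receptors may accumulate when clathrin is lost, making the normalized decrease larger than the raw one, but that still reflects less uptake per receptor. Healthy morphology and the matching loss of clathrin staining argue against a general collapse of the cells.

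Transfection deserves a thought, because it usually reaches only a minority of neurons. An automated analysis that pooled all somata could dilute a strong effect in the Cre-positive ones. But the stated result comes from the assay being set up. If it was measured in identified transfected cells, that same selection carries forward, and if it was measured across all cells, any dilution is already included. Waiting would not increase the transfected fraction in either case.

Would day 6 buy anything? It might deepen the block, but prolonged clathrin loss also risks disturbed membrane traffic and neuronal death, leaving a less representative set of survivors. A series from days 4 through 7 would consume cultures and imaging time to locate a maximum that the application does not require.

If the results are as you describe, settle on day 4 and start building the imaging runs around it.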